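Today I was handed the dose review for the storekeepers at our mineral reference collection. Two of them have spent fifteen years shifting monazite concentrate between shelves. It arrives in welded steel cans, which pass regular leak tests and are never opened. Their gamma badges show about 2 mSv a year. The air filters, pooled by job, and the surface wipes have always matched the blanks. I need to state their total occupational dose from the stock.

Adding an allowance for unrecorded inhalation would give these people a dose they never received. Long service with monazite does make me think of urine or lung checks, because job-averaged filters can miss much of what a worker breathes in around loose dust. But that requires dust to escape, and this stock stays inside welded, leak-tested cans. There is no intake for the filters to underestimate, and urine thorium would simply reflect diet. I will record negligible internal dose, report the badge readings as usual, and keep the leak tests going.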